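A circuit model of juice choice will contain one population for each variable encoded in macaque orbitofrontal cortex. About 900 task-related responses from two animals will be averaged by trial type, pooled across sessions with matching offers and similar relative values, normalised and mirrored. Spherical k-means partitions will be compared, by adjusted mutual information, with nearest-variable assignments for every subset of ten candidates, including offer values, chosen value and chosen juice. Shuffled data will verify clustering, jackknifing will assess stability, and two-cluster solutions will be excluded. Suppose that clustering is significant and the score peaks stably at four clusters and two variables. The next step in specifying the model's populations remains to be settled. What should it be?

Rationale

The model requires the number of encoded variables, whereas the analysis returns the partition best matched by a subset of candidates. Whether these coincide depends on how the procedure treats responses of this kind.

Mirroring explains the ratio of clusters to variables. Each variable contributes a direction and its opposite, so four clusters for two variables is internally consistent and does not imply four populations. Pooling could smear clusters if indifference points differed between sessions, but matching offers and similar relative values limit that effect. Sampling error is also a weak explanation, given about 900 responses and a stable jackknife. Stability, however, would equally accompany a systematic bias, and the shuffle establishes only that some structure exists.

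The unresolved issue is resolution. Across typical juice offers, the candidates are strongly correlated: an offer value covaries with choice of that juice, and chosen value tracks the larger offers. Their directions therefore lie close together on the sphere. With noisy responses, k-means and nearest-variable assignment can agree almost perfectly about broad groups while disagreeing at the boundaries between true neighbouring populations. Adjusted mutual information corrects for chance agreement, but not for coarse divisions being easier to reproduce. With two clusters excluded, four is also the smallest remaining solution that respects the mirror pairing. A peak there could arise from two variables or from several that have merged, and those alternatives imply different circuits.

The next step is therefore a recovery simulation before any populations are fixed. Synthetic sets of 900 responses should be generated from the winning pair and from richer alternatives, including both offer values, chosen value and chosen juice, using the actual trial types, realistic proportions and measured noise. Each should pass through the unchanged pipeline. Two populations are justified only if richer sets are reliably recovered as richer; if they also peak at two variables, the count remains undetermined. Undercounting is a substantial risk, though unproven, and testing it requires no new recordings.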